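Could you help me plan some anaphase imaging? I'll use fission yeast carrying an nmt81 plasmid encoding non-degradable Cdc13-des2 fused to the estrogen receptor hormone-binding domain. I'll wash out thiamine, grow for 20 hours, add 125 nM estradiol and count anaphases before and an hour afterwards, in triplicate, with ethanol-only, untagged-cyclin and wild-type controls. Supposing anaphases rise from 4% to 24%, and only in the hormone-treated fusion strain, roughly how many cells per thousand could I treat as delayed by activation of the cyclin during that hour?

Let's start with the arithmetic: we go from 40 to 240 anaphases per thousand cells, an excess of 200. Can an hour supply that many? With a cycle of roughly three to four hours in minimal medium, some 200 to 300 cells per thousand reach mitosis hourly. So the rise is feasible if most are then held in anaphase, as we expect with non-degradable Cdc13.

We should ask whether estradiol could simply increase the amount of cyclin. After 20 hours without thiamine, nmt81 expression should be near its plateau, and the promoter is not estrogen-responsive. Plasmid copy number can hardly shift in a fraction of a cycle, and any constant effect of the tag is already in our baseline and ethanol control. Hormone might stabilise the fusion somewhat, but to explain the result, it would have to push most cells over a threshold almost immediately. Releasing the accumulated protein from Hsp90 inhibition is much likelier, and the untagged and wild-type controls argue against a general hormone effect.

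We can therefore treat roughly 200 cells per thousand as delayed by activation of the cyclin, assuming the ethanol control stays near 4%. That is the net excess at one hour, so it omits any cells that were briefly delayed and have already exited.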